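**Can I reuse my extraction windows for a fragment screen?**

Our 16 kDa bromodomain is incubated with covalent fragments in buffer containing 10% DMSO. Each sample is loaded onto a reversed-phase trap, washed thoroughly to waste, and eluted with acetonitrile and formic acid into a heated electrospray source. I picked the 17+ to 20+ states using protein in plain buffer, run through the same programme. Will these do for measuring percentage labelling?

**Best answer**

Your trap wash sends the DMSO to waste before the protein elutes, so yes, keep those states. DMSO matters when it is sprayed with the protein. In that case, 5–15% can reduce charge in a heated source despite acid unfolding, by two or three near 15%, although findings differ among labs and need checking locally. Your standard and samples reach the source in the same eluent, so no correction is needed. Extract 17+ to 20+ for both free and labelled protein, glance at the first sample's envelope as usual, and proceed.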